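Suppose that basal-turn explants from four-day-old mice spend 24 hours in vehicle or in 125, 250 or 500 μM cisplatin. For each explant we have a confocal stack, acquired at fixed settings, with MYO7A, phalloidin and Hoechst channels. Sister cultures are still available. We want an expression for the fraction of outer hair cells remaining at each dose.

A cell enters a marker count only if it both exists and stains detectably. Let N be the cells present per 100 μm and p the fraction with visible MYO7A. The marker count is M = pN. Since p is about 1 in vehicle,

M(treated) / M(vehicle) ≈ p × S,

where S is the fraction remaining. The usual ratio therefore measures S only while p stays near 1.

Staining, however, depends on protein supply, which cisplatin probably interrupts. After a day at 500 μM, p can approach zero while S stays near 1. M alone cannot distinguish this from wholesale death.

We must therefore obtain N independently. Count phalloidin-labeled bundles or cuticular plates that have an intact nucleus in the hair cell layer, imposing no MYO7A requirement. In matched regions,

S = N(treated) / N(vehicle), and p = M / N.

The supporting evidence is limited, but the model makes a testable prediction. In 500 μM sister cultures rested for 24 hours without drug, M should climb almost to N while N stays constant. That rebound reflects recovery of p and requires no regeneration.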